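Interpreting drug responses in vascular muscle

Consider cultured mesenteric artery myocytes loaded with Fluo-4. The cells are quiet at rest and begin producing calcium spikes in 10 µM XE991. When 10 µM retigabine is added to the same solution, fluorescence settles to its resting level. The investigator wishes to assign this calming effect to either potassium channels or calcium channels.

The fraction of current that XE991 removes depends on the Kv7 subunit. At 10 µM it removes most Kv7.4 current, and retigabine restores little. Kv7.5-containing channels keep about half their current, which retigabine can raise above baseline. Reversal therefore cannot by itself implicate calcium channels, however vigorous the preceding spikes.

First establish the dominant subunits by quantitative PCR and supporting immunostaining. Next obtain the unblocked fraction, preferably by measurement, or roughly from 1/(1 + concentration/IC50). Multiply it by the opener's fold enhancement at the relevant voltage. A product near or above one predicts rescue.

The central test is voltage clamp in vehicle (Iv), blocker (Ix) and blocker plus opener (Ir), with Kv7.4 as a comparator. Full rescue gives (Ir − Ix)/(Iv − Ix) = 1. In intact myocytes, rescue should bring repolarization and diminish as block deepens. An effect that outlasts confirmed, near-complete block suggests another target.

The literature is mixed and vessels differ, so readers should verify this behavior in their own preparation.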